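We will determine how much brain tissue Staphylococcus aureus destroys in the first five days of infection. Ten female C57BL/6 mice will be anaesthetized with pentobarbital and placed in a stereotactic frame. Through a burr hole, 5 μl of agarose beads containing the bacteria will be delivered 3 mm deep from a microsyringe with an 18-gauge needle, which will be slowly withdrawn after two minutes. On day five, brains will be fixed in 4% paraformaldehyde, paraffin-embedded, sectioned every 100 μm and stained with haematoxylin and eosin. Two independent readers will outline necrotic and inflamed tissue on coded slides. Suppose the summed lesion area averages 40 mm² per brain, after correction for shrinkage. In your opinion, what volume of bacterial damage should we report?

Multiplying the summed area of 40 mm² by the 0.1 mm section spacing gives a lesion volume of 4 mm³. The difficulty lies in attributing that volume to bacteria.

An 18-gauge needle is about 1.27 mm wide, so a 3 mm insertion cuts or displaces roughly 3.8 mm³ of brain, nearly the whole measured volume. The track will partly collapse, but at five days it should still contain necrosis, haemorrhage and macrophages, with an inflamed margin. Readers would outline all of these, and coding the slides cannot separate them from infection.

The injection adds another 5 mm³ of bead suspension. Some fluid will be absorbed or reflux, and agarose itself is only mildly inflammatory, but retained beads compress tissue and occupy space within the lesion. Together, these injuries could plausibly account for much of the 4 mm³. Dense neutrophils around cocci would confirm infection without establishing its share.

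The defensible report is therefore 4 mm³ of total lesion after inoculation, with the volume of bacterial damage undetermined. Estimating it requires matched mice given sterile beads by the same procedure, whose day-five lesion volume is then subtracted. Repeating both groups with a finer needle, around 26 gauge if the beads pass, and a smaller injection would make that difference easier to resolve.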